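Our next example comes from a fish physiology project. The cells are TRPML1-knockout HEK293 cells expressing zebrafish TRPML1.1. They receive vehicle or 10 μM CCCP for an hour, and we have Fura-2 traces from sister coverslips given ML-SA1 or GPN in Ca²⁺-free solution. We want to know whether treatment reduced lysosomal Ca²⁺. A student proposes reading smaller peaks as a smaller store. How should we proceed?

Subtract each baseline, divide the treated peak by the vehicle peak for each probe, and read the result just as the student proposes. If both ratios fall below one, the releasable store has probably shrunk. If both stay near one, you have no evidence of depletion.

You may remember that this reading can fail with mammalian TRPML1. Oxidants from stressed mitochondria keep that channel opening more often, so it can partly drain the lysosome and still deliver a bigger agonist peak, even when overexpressed. There, a falling GPN response and a rising ML-SA1 response suggest a tonically active channel.

But look at what these cells contain. Zebrafish TRPML1.1 responds to the agonist and is insensitive to oxidants, and the human channel has been knocked out. There is no oxidant-driven gain in opening to offset a loss of driving force. With comparable expression, the agonist peak should broadly follow the store.

So we make the ordinary comparison and report it as an estimate, remembering that GPN can also draw on ER calcium.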